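Blood tests for heart injury are meant to reveal whether a drug has done damage. Yet in mice that sicken days after one dose, the markers can rise and return to normal before any signs appear, probably because leakage subsides and the blood clears. Bleed the animals once they look ill, and you may acquit the drug. Any response that fades can escape us this way.

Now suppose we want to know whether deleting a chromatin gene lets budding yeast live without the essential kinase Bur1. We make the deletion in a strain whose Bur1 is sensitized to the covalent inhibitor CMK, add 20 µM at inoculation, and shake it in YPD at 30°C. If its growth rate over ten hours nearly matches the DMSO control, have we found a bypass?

Here too, one dose is judged by what happens much later, when its effect may have worn off. Our growth rate corresponds to the belated blood sample, and kinase inhibition to the vanished markers. In liquid, Bur1 substrate phosphorylation can fall within 15 minutes and partly return by 60–90, probably because cells make fresh kinase while free drug dwindles. We could be crediting the deletion with growth that Bur1 itself supports.

So we cannot claim a bypass yet. With the mice we could only move the sample, but here we can also sustain the effect, because CMK in agar can block growth for days. Spot threefold dilutions of the sensitized strain, with and without the deletion, on 10 µM CMK and on 0.1% DMSO. After two to three days, a bypass should give colonies on CMK only with the deletion. Labs differ on the fading, so check yours by immunoblotting a substrate before dosing, at 15 minutes and through 90.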